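Within a day of an abdominal injection of clodronate liposomes, a mouse loses most of its liver macrophages. The injection is intended to kill those in the abdominal cavity, which may therefore be credited with the liver cells' work.

Similarly, gadolinium is used to measure sodium leaking into neurons, but in low calcium and magnesium it probably also suppresses a current flowing outward, shrinking the estimate. Each method reports two effects under one name.

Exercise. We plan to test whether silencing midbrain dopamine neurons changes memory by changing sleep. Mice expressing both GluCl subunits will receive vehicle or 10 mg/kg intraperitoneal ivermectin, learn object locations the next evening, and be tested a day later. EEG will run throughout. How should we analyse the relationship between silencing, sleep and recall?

Solution. The treatment label also bundles two effects. Ivermectin, like the liposomes, reaches beyond the chosen cells, and at 10 mg/kg it can itself increase wakefulness and reduce NREM and REM sleep. This could imitate the loss of sleep-promoting neurons or, like the opposing current, hide a real effect. No regression on these groups can separate drug from silencing.

Collect different data. Use 5 mg/kg, which appears to spare control sleep while remaining effective. There is little room below it, as 2.5 mg/kg produces no sleep change. Add mice with only the nonfunctional β subunit, given identical injections and training, and check that their sleep holds steady. Test the group × treatment interaction for both sleep and recall before relating one to the other.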